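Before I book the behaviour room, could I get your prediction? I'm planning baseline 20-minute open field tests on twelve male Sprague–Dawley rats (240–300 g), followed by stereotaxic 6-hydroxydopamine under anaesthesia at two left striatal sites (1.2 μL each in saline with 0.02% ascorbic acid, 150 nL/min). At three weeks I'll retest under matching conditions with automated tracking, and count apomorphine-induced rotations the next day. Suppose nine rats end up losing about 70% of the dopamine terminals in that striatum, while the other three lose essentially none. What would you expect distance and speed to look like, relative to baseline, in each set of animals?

If this experiment misled you despite good tracking and matched conditions, I would look first at the comparison with baseline. At retest, your rats will be older, heavier, recovered from surgery and familiar with the arena, all of which can reduce exploration without dopamine loss. To erase the distinction between your two sets, though, those effects would have to push both towards an activity floor. That is unlikely after one exposure three weeks earlier. I would expect a small shared decline, which means that you shouldn't attribute the whole fall to the lesion.

The other weak point is how you identify the two sets. Apomorphine rotation depends on receptor supersensitivity and is most reliable with roughly 90% depletion. At 70%, some properly lesioned rats may turn little or not at all, and you could mistake them for failed injections. That could blur your grouping, but it cannot alter the locomotion recorded the day before. Striatal tyrosine hydroxylase staining would resolve it.

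For the nine lesioned rats, I predict a moderate fall in distance, roughly 20–35% below baseline, with more time spent immobile. The intact hemisphere and surviving terminals should keep them walking reasonably well, and some will overlap with the unlesioned animals. Mean speed over the whole session will fall by the same percentage, since it is simply distance divided by 20 minutes. Speed while actually moving will probably fall less.

For the other three, I expect distance and speed to stay near baseline or slightly below it, roughly 0–15% down. Go ahead and book the room, export speed during movement separately, and assign lesion status from histology rather than from rotations alone.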